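In weak native sulfur SAD from many crystals, a merge with no anomalous signal naturally suggests rejecting crystals or collecting more. Yet the merging program can decide whether the structure is solved. With small Ric-8A crystals measured at 1.77 Å wavelength and searched at about 3.4 Å resolution, a largely default AIMLESS merge gives a half-set anomalous correlation near zero, and SHELXD finds almost no correct sulfur sites. The same data merged with phenix.scale_and_merge give a strong correlation and about nine-tenths of the sites.

The signal is present in the unmerged measurements and is lost during scaling and merging. Phenix's local scaling may explain its advantage, but that isn't established, since weighting and outlier rejection could also account for it.

For this and similar problems, start as follows.

1. Merge the unmerged data with phenix.scale_and_merge instead of AIMLESS or BLEND's synthesis mode, which uses AIMLESS. For very unequal sweeps, lowering minimum_datafile_fraction from 0.30 to 0.05 keeps the short ones.

2. Keep all data sets unless a subset is clearly better, even if most have individual anomalous correlations near zero. Despite cell variation of about 1.5%, the full merge gives stronger anomalous statistics than the most isomorphous cluster and just as many sites.

3. Search with SHELXC/D. Cutting where d″/σ falls to about 1.3–1.4 and running up to 10,000 trials works. Look for a separate high-scoring group on the plot of CCall against CCweak, and confirm it by density modification.

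Phenix does not rescue every merge. Ric-8A merges with multiplicity of roughly 250 or more and overall I/σ above roughly 125 solve, whereas those with both near 60–70 fail. These are Phenix's statistics, with Friedel mates counted separately. They are guides rather than thresholds, because the successful merges also share sweeps of 4–16 turns from highly isomorphous crystals, so crystal quality may matter as much as multiplicity. If the Phenix merge stays weak, add long, low-dose helical sweeps from your best crystals.

A good merge can also fail in the site search. Stand-alone HySS finds few sites in data that SHELXD and PRASA solve, yet succeeds within phenix.autosol with all data to 3.4 Å enforced. Try another search before abandoning a merge with good signal.

The advantage is known for Ric-8A with little radiation damage. Don't assume it extends to damaged or strongly non-isomorphous crystals, or that XSCALE or tuned AIMLESS would do either better or worse. If your usual merge already solves the structure, keep it. If it shows no anomalous signal, re-merge everything with phenix.scale_and_merge before rejecting crystals or collecting more.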